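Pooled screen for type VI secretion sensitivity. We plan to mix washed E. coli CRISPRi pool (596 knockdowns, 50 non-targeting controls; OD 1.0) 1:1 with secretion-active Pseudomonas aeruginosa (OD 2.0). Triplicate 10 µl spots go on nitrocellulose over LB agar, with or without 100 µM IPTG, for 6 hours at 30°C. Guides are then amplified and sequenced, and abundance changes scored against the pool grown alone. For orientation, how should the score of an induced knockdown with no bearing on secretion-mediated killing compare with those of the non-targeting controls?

Let's start with what pooled scoring assumes. It was built around well-mixed cultures, where every strain meets the same conditions and the compared arms go through similar numbers of divisions. We have a crowded spot with contact-dependent killing. Still, we deposit roughly a few million E. coli, or thousands per guide, so lucky and unlucky positions average out. A knockdown with ordinary susceptibility should lose the same fraction as the non-targeting controls.

Could simply living beside Pseudomonas shift it? Competition might cost E. coli some divisions, so a slow-growing knockdown would fall behind less than it does alone and look protected. Let's size that. If roughly tripling the starting biomass costs one or two doublings, a 10–20% growth defect gives us only about 0.1–0.4 log2 units. We would need a severe defect to approach a twofold shift. Released metabolites could also affect particular strains, but we have only six hours at 30°C, with fresh LB agar supplying nutrients and letting small molecules diffuse away. For a typical knockdown, those effects should be small beside contact killing.

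We also assume that guide DNA represents survivors, although killed cells can leave amplifiable template. That could compress real differences, but it affects our neutral knockdown and the controls alike, so it won't separate them.

So we expect the knockdown to score with the non-targeting controls, at about zero log2 change once we centre on their median, even if total E. coli survival falls sharply. Its ordinary growth cost should largely cancel, provided we compare the induced coculture with the induced pool grown alone. For actual hits, especially very slow growers that appear protected, a secretion-inactive attacker would establish whether the effect depends on secretion.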